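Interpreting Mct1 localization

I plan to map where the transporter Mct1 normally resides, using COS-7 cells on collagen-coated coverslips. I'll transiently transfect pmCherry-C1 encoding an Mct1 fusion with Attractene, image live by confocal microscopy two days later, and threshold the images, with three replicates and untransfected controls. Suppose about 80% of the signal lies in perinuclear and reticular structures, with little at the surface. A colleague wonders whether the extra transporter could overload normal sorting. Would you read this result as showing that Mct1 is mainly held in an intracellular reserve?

COS-7 cells make SV40 large T antigen, and pmCherry-C1 carries an SV40 origin, so the plasmid replicates to high copy number. After two days, its CMV promoter will be driving very heavy expression. This matters especially for Mct1, which needs a partner, usually basigin (CD147), to leave the endoplasmic reticulum and reach the surface. You are supplying far more transporter without supplying more partner.

Your colleague is therefore probably right, and I would not call this a reserve. Reticular and perinuclear signal with little surface labelling is just what unpartnered Mct1 backed up in the ER would look like. Replicates would reproduce that artifact, and untransfected controls only establish background fluorescence.

To map the normal distribution, immunostain endogenous Mct1 in untransfected cells, ideally of the type you care about. For live imaging, co-express basigin, use a weaker promoter or a line without T antigen, and image dim cells earlier. Overlap with an ER marker, together with a shift to the surface when basigin is added or expression is lowered, would confirm overload.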